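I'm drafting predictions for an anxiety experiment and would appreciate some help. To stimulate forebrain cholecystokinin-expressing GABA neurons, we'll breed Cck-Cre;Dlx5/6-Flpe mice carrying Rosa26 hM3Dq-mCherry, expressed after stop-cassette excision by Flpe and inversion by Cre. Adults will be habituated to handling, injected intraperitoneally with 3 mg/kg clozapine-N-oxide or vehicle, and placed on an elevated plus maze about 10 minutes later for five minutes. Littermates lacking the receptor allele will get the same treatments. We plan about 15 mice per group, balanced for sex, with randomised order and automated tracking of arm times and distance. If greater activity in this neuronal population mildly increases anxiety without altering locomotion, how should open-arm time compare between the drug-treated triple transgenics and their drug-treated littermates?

Only cells that have expressed both Cre and Flpe will make hM3Dq, so the drug should raise excitability in the targeted forebrain CCK-GABA population of the triple transgenics. Although these neurons are inhibitory, you have specified that their activity mildly increases anxiety, and on the plus maze that appears as greater avoidance of the open arms.

One thing to weigh is that some clozapine-N-oxide converts to clozapine, which can itself affect anxiety and movement. Here, both groups in your comparison receive the same dose, so any such action is shared and should not create a difference between them. The vehicle groups will also reveal any baseline effect of genotype. Testing from about 10 to 15 minutes after injection is early in the response, but activation should be under way by then.

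With locomotion unchanged, reduced open-arm time can be read as avoidance, and the genotype-by-treatment interaction is the appropriate test of whether it depends on the receptor. Plus maze scores are variable, so a mild effect will leave overlapping distributions and may not reach significance with 15 mice per group.

Your prediction should be that drug-treated triple transgenics spend modestly less time in the open arms than their drug-treated littermates, with correspondingly more time in the closed arms or centre and a similar total distance travelled.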